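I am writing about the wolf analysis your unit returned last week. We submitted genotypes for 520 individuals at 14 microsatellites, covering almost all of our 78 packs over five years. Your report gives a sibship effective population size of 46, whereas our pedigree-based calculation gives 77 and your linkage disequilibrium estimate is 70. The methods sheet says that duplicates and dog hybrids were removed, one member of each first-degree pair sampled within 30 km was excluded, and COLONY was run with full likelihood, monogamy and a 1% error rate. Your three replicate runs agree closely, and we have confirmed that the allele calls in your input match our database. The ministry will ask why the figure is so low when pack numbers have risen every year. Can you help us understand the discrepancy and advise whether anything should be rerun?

Yes, it should be rerun, and please hold back the 46 meanwhile. My leading suspect is our 30 km kin exclusion, which reaches well beyond a typical territory. Although removing relatives might be expected to raise sibship Ne, in a nearly fully sampled wolf population such wide thinning can lower it enough to explain your gap, while affecting linkage disequilibrium less. The cause is uncertain, but it may discard neighbouring breeders or leave too few animals. Agreement between replicates only shows convergence.

The rerun should exclude relatives only within about one home range, trying 10 and 15 km alongside 30 km and no filter, still excluding duplicates and hybrids. We should report both estimators and sample sizes, with equally sized random subsamples to test for a sample-size effect. Your pedigree figure is the benchmark, and your 78 packs support it, since wolf Ne roughly equals pack number.

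If the gap remains, compare COLONY's full-sibling pairs with your pedigree. Pooling five years, about one generation, is reasonable, but parents and offspring can be mistaken for full siblings. Enforced monogamy may also turn half siblings into full siblings where breeders were replaced. If so, we should analyse each birth cohort separately, with relatives restored, adults as candidate parents, polygamy allowed and measured error rates. This gives the annual effective number of breeders, which can legitimately fall below per-generation Ne. If cohorts cannot be assigned, lead with your pedigree figure.

You can tell the ministry that the best current estimate is provisionally 70 to 77, and that the 46 probably reflects our filtering and is not evidence of a decline.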